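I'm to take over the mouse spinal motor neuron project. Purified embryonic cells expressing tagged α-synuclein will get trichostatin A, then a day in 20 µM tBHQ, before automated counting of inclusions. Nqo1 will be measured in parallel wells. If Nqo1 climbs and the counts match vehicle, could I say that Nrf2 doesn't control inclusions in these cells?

That claim would rest on one compound being otherwise neutral. Yet any probe with a second, contrary action can yield zero by subtraction, which looks just like having no effect.

My probe can cause oxidative stress, and α-synuclein aggregates more readily under it, so I might be throwing out a working pathway. In de-repressed cortical neurons, tBHQ can turn on Nrf2 targets without bringing α-synuclein down, possibly for this reason, while nanomolar CDDO-TFEA does bring it down. I can only suspect the same of motor neurons.

So I'll first give 8-hour exposures to 1–50 µM tBHQ and 5–250 nM CDDO-TFEA, and plot neuronal Jun, for stress, against astrocyte Srxn1, for activation. At equal Srxn1, I want the compound that leaves Jun quiet and 48-hour survival intact. I'll count inclusions with that one before saying anything about Nrf2.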